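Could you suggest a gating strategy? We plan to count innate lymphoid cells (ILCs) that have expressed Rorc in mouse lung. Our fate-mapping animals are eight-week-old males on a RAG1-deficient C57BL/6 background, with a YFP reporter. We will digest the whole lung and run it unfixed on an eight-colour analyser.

Defining cells by a reporter and a few absent markers invites overcounting whenever another population fits the description. With this reporter, that population is normally αβ T cells that have lowered their surface CD3 and receptor. They can form roughly 40–80% of the supposed ILC gate, so people ordinarily need to exclude CD5-positive cells.

That requires a mouse that makes T cells, however. Without RAG1, yours cannot assemble antigen receptor genes and have no mature T cells to leak through.

Use the conventional strategy. Gate live, single, CD45-positive, lineage-negative, YFP-positive lymphocytes, with counting beads for absolute numbers. Report them as Rorc fate-mapped ILCs. You have no need for a CD5 channel.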